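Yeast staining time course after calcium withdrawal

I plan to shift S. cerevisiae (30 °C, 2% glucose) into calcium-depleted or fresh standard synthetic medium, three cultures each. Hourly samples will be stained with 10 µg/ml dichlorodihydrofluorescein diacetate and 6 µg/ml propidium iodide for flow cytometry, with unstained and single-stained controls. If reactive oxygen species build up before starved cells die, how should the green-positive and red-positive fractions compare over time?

The green signal requires the diacetate probe to enter a cell, be hydrolysed, become oxidised and remain inside. Propidium iodide instead reports loss of membrane integrity. A cell accumulating oxidants while still intact should therefore be green before it becomes red.

One concern is that starvation could alter probe uptake or efflux, increasing fluorescence without more oxidation. To create a false sequence, this would have to shift a substantial population across the green threshold while those cells still excluded propidium iodide. That is possible, but nothing here makes it the likeliest explanation, and it does not alter the predicted order. Once membranes fail, cells may admit more probe or leak its product, so green intensity among red cells is less informative. Staining both together allows those cells to be considered separately.

The staining procedure could also generate signal through light-driven probe oxidation or solvent stress. With ordinary brief staining in the dark, these effects should be small and largely shared by the fresh-medium cultures, which also control for the medium shift. Each sample is stained separately, so the dyes cannot accumulate in or harm the continuing cultures. Green spillover into the red detector could mimic death in bright cells, but the single-stained controls allow compensation, and the unstained controls establish autofluorescence.

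If reactive oxygen species build up before death, the green-positive fraction should rise first in calcium-depleted cultures, and the red-positive fraction should follow after a lag. The clearest evidence is an early green-positive, red-negative population, followed by double-positive or red-only cells. The green fraction may plateau or fall late as dead cells lose dye. Both fractions should remain low in standard medium while it supports growth. Hourly sampling will resolve a lag of roughly an hour or more, and this sequence would support oxidation preceding death without establishing that it causes death.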